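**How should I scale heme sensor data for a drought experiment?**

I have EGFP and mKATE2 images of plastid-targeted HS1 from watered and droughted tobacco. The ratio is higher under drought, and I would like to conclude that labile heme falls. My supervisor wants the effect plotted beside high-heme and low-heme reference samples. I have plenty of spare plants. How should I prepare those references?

Most people would soak discs in hemin for the high reference. Without surfactant, though, those discs may read just like untreated ones, even with a cytosolic sensor. Poor entry is the suspected reason. Your "high" reference would then be another baseline, distorting the comparison.

Let the leaf make both references. For high heme, supply the precursor 5-aminolevulinic acid at 0, 0.5, 1 and 2 mM in 20 mM Tris (pH 7.4) for a day in darkness. For low heme, inhibit synthesis for a day with gabaculine at 0, 125, 250 and 500 µM. These treatments shift plastid, cytosolic and mitochondrial readings, with little effect in nuclei.

Sum each channel within a region, divide EGFP by mKATE2 and plot values relative to the appropriate control. The precursor should push values below 1 and the inhibitor above 1. Not every lab sees the same behavior, so verify both trends and check that baseline ratios do not track expression.

Match leaf ages carefully, since young plastids show more labile heme. These references support relative comparisons, but they cannot give concentrations.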